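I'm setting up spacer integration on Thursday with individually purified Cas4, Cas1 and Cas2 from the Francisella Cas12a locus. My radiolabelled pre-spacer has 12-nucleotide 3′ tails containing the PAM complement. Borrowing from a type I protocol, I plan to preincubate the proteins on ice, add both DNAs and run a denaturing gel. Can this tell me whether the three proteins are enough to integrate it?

A blank lane from that premix would wrongly suggest that a factor is missing. Although Cas1 activates Cas4 in some type I systems, here it can silence the nuclease, leaving your tails too long to integrate.

Give 10 nM pre-spacer about 5 µM Cas4 alone for 30 minutes at 18 °C, with magnesium and DTT, checking that shortened DNA survives. Only then add 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Evidence for this order comes from one system, so run your premix alongside.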